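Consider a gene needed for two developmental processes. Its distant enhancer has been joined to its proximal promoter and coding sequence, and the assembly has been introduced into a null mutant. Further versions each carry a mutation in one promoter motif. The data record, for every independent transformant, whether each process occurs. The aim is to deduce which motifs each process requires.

Start with a simplified model in which a process occurs when expression exceeds a threshold T. The intact construct supplies E, and a motif mutation leaves a fraction f. The motif looks essential whenever fE < T < E.

That verdict depends on E, which depends on what was cloned. If trimming the enhancer leaves E just above T, rescue occurs, but even a modest loss abolishes it. If native flanks lift fE above T, the same motif is dispensable. Rescue alone therefore cannot validate a construct for dissection, and the procedure follows.

1. Compare a short enhancer with one spanning several kilobases. For Lotus NIN, use about 5 kb around the cytokinin-element core, which supports nodules despite a mutated Cyclops-binding element, whereas 1 kb does not.
2. Calculate rescued transformants divided by total transformants for each process.
3. Make mutations on the fragment nearest wild type for every process.
4. Retest mutations that abolish several processes using longer flanks.

The model is illustrative, since how flanks help is unresolved and the evidence is narrow. Check necessity by altering the endogenous motif.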